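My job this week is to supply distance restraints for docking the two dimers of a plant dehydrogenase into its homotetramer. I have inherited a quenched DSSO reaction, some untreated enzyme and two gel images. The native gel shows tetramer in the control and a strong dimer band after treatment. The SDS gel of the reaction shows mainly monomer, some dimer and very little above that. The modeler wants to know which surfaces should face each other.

A rushed answer would declare the sample broken, or exclude surfaces without links, and could steer the docking away from the true contact. Treated tetramers can split during electrophoresis while remaining whole in solution. A small or lysine-free interface may also yield no bridges, however much DSSO I add.

So I will first run both samples at similar concentrations through one size-exclusion column in physiological buffer, using a resin that separates dimer, tetramer and octamer. If the treated peak matches the control, I keep it. If other species appear, I keep only well-resolved tetramer, and start over only if too little remains. I do not know how often gels mislead this way, so the column decides.

Next come reducing and nonreducing SDS gels with untreated controls, to recognize disulfides. I will digest the reduced monomer and oligomer bands separately, calling a link intersubunit only if extracted ion intensities show it is absent from the monomer.

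The modeler gets alpha-carbon limits of about 26 Å, with two warnings: intersubunit links may lie within one dimer, and unlinked surfaces may still touch.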